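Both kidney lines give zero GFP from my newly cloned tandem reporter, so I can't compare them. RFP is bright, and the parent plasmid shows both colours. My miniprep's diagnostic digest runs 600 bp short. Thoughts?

Your clone has most likely lost about 600 bp from GFP or, if you have one, the IRES driving it. That would explain the short digest, intact RFP and identical failure in both lines. Send the miniprep for whole-plasmid sequencing before transfecting again, and meanwhile digest it beside the parent with enzymes flanking the GFP cassette.

These are the causes I'd consider, likeliest first:

- The cloning removed a piece. If the deletion ends at a restriction site or primer junction, look for a second enzyme site or mispriming. Rebuild with verified single cutters, or by Gibson assembly with unique overlaps.
- The plasmid recombined in the bacteria. Endpoints within repeats point to this, and duplicated poly(A) sequences or the matching GFP-derived ends of mCherry and EGFP are candidates. Use Stbl3 or NEB Stable at 30 °C, and remove the repeat if it recurs.
- The plasmid is intact and the digest is misleading, for example because your insert adds a site and you missed a small fragment. A single cutter will show the true size. If the insert is a strong poly(A) site between the colours, GFP could then be at background simply through efficient cleavage. A hexamer mutant should restore it, and a weaker site will give you room to compare the lines.

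The quickest rescue is probably your original plate. Pick eight to twelve more colonies, including small ones, since deleted clones often grow faster. Digest them, sequence two of the right size, and check the digest again after scaling up. If all carry the same deletion, rebuild from the parent, or have the cassette synthesised if that fails too.

For the next comparison, run the parent alongside in both lines, with untransfected and single-colour controls. Read at about 48 hours, gate on RFP-positive cells, and normalise GFP/RFP to the parent within each line. Transient transfection can mask differences in poly(A)-site choice between lines, so if they look alike with the repaired reporter, integrate it with piggyBac before concluding that they are.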